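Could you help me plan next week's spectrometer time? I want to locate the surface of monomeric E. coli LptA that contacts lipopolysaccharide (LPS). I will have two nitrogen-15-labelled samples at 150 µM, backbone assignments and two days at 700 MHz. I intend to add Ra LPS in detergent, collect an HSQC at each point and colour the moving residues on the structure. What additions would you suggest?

Soluble E. coli LPS transport proteins show small, mappable shifts with smooth LPS at 0.8 mg/mL, whereas rough forms like yours can show no binding, detergent notwithstanding. I would therefore start with laboratory-purified smooth O157:H7 LPS in 50 mM sodium phosphate, 150 mM NaCl, pH 8, at 30 °C.

Take a reference spectrum and add 0.1 mg/mL, giving your second sample buffer alone. Divide peak heights by their reference values before every increase. Certain sugar- or membrane-binding proteins lose a whole domain's signals, which locates only the domain, and backing off may not yield shifts. If your heights hold, climb to 0.8 mg/mL and seek clusters above two standard deviations, perhaps only 0.02 ppm. Skip the Kd fit.

Why the forms differ is unsettled, as is whether smooth wins under identical conditions. Its O-antigen might improve dispersal, but it still aggregates, and smaller particles need not mean more free monomer. Core or lipid A chemistry, weak sugar contacts and detergent masking are also candidates. None of these changes the plan, so spend your two days on smooth LPS.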